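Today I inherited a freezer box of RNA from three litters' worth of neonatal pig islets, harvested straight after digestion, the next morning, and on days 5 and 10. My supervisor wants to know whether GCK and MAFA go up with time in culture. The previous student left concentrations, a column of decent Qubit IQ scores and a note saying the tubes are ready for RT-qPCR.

The first two harvests came when the islets would still have been mixed with acinar cells, which are full of RNase. I should assume those tubes are degraded, with an RNA integrity number (RIN) somewhere near 2 or 3. A damaged baseline could make both genes appear to rise even if neither changes.

The IQ column does not settle this, since the dye can give decent readings on RNA that amplifies late or never. Nor can I count on a housekeeping gene, which may decay at a different pace.

So the whole box goes on the TapeStation first. I want comparable scores across days, preferably at least 7, and I will set aside anything under 5. Plotting raw housekeeping Ct against RIN at fixed input will help me judge those in between. The case against IQ is still slim, so I will plot it alongside.

If both early harvests fail, I can compare days 5 and 10 and request day 3 material next time. My write-up will show each harvest's RIN and what I dropped.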